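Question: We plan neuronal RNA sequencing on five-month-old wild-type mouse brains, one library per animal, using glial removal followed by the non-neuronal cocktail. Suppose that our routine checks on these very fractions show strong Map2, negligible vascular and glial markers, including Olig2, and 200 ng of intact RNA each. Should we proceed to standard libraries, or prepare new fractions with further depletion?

Best answer: Degradation is the usual fear after dissociation, but your RNA would be intact.

Keeping the unbound cells does invite carryover, since whatever is poorly labelled gets collected. Results with this cocktail are mixed: purity can reach 90% or more, or lingering endothelium and oligodendrocytes can distort the profile. That is why each lab must check its own markers and yield.

The distortion requires those cells to be present, though, and your measurements would show that they are negligible in the actual samples. CD31 or anti-O4 beads would have little to remove, and 200 ng exceeds the roughly 100 ng required. On those results, proceed to standard libraries.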